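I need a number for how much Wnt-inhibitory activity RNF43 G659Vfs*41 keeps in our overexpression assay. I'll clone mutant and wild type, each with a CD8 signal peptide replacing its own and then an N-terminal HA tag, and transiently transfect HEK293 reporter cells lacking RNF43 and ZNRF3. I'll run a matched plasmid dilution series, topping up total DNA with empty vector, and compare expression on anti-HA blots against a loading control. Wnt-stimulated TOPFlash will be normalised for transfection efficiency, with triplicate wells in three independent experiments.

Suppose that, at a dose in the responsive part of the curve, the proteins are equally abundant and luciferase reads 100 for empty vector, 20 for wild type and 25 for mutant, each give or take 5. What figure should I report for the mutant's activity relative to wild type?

Activity here is suppression below empty vector: wild type removes 80 units and the mutant 75, giving 75/80, or 94%. Could the CD8 signal peptide or HA tag skew that ratio? Both constructs share them, the signal peptide is cleaved off, and the tag sits across the membrane from the altered cytoplasmic tail, so a mutant-specific effect is unlikely. Tagged wild type also inhibits well, abundance is matched, and the dose is not saturating. Propagating the errors as independent gives roughly nine percentage points. I'll report that G659Vfs*41 retains about 94% of wild-type activity, give or take roughly 9 points, indistinguishable from wild type in this overexpression assay.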